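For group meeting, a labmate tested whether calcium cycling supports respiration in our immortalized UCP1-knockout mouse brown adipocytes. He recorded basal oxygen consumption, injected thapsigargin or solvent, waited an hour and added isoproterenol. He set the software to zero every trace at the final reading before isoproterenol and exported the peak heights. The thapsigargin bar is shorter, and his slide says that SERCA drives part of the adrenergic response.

Go back to the raw traces before showing this. Thapsigargin can push up unstimulated respiration in these cells without altering the stimulated maximum, and zeroing afterward turns that push into apparent inhibition. Subtracting drug-only wells would repeat the mistake.

Extract the original basal rate, the post-drug rate and the peak. Subtract the original basal rate from the peak, average by group, and report one minus the treated-to-solvent ratio. If those total rises match, the shorter bar reflects a higher starting point. Only a smaller total rise, in healthy cells, would support the slide.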